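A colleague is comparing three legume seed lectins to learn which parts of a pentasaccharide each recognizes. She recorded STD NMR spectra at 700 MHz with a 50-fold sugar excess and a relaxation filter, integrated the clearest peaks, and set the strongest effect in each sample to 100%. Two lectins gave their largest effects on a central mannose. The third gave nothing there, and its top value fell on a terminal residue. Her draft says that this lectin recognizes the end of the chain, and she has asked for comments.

The draft's conclusion has to wait until she compares each mixture with the free sugar. Exchange between free and bound states can broaden protons in the binding site until they give no detectable STD, even at 50-fold excess. Normalization then hands 100% to a surviving peak. A tightly contacted mannose could therefore produce exactly her third map, and choosing only clear peaks would conceal the reason.

I recommend the following for each lectin.

1. Record the sugar alone in the same buffer, at the same temperature and field. Label signals that are already broad as undetermined.
2. Overlay this with the mixture's off-resonance spectrum, and compare the width and height of every assigned signal. Include unfiltered spectra, because her filter further suppresses broad lines.
3. If nothing broadens markedly and selectively, calculate STD = (I_off − I_on)/I_off and normalize to the strongest proton. Initial build-up slopes reduce longitudinal relaxation bias, although they cannot restore a lost peak.
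4. If particular protons broaden severely only with lectin, withdraw that lectin's percentage map. Mark them as probably involved, with unmeasurable STD, and use a second symbol for surviving protons with clear STD.
5. Interpret both symbols together. A broadened mannose and a terminal residue with strong STD probably both participate, perhaps in alternative binding registers. Reserve "no contact detected" for residues that stay sharp and lack STD.
6. Compare numbers only between lectins that pass the overlay, and describe the others qualitatively.

The evidence for this reading of broadening is limited, so she should test it on her sample. More sugar or a competitor should sharpen the affected lines, and changing the temperature or field tests for exchange. Uniform broadening would instead suggest shimming, viscosity or aggregation. Broadening alone gives neither distance nor affinity.

If the mannose proves sharp and still lacks STD, her terminal epitope is supported.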